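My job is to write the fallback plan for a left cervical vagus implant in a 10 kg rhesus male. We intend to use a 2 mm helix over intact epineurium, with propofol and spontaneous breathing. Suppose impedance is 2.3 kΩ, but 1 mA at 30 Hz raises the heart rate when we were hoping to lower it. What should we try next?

More current is tempting, but this would be a response with the wrong sign, from a bundle identified only from outside. When opposing pathways share an electrode, turning it up can drive both harder. Good electrical contact says nothing about which tissue is being contacted.

The likely opponent is the cervical sympathetic trunk. In rhesus macaques it usually runs alongside the vagus and sometimes merges with it, so preserving the epineurium can put both in the helix. Evidence for the resulting cardiac reversal is thin, but by escalating we could end up closing over a misplaced cuff.

So the fallback is to remove the coils and follow the trunk under magnification along the full 3 cm exposure. If it is distinct, we dissect it away. If we can't find it, we suspect fusion, and where the nerves are merged we delicately open their common covering and part them without cutting fascicles. Better still, we do this before the first placement.

With the trunk outside both contacts and the anchor, we retest from 0.2 mA in 30-second trains. I want breathing to slow reproducibly by over 20%, typically at 0.8–1.2 mA. Heart rate should fall only a few percent, and I won't raise the current to get more.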